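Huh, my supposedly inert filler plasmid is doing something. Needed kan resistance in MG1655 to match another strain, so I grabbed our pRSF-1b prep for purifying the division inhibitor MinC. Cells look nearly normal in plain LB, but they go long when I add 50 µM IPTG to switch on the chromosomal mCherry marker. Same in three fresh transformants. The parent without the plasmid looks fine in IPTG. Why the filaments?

Your plasmid is almost certainly making MinC, which blocks FtsZ ring assembly when overproduced. MG1655 has no T7 polymerase, but a T7lac plasmid at RSF copy number can still make enough protein to matter, probably because host RNA polymerase transcribes the insert from cryptic promoters or by readthrough. The IPTG you add for mCherry also releases LacI from the operator in front of minC. Three matching transformants and a healthy parent fit that well.

To confirm it, compare empty pRSF-1b with the MinC plasmid in kanamycin, with and without 50 µM IPTG, and look after two to three hours. Only the MinC plasmid with IPTG should give long filaments. If the empty vector does too, suspect backbone burden combined with mCherry expression, and move to a lower-copy vector.

For the real experiment, use an empty kanamycin vector, ideally the backbone your comparison strain carries. If that strain's resistance is chromosomal, P1 transducing a neutral kan marker is a better match. Bear in mind that even empty pRSF-1b supplies extra LacI, which can dampen mCherry induction at 50 µM, so check that brightness matches between strains.

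I wouldn't try to rescue this with less IPTG, since even low micromolar doses can raise expression. "Nearly normal" in plain LB suggests some MinC is leaking already, so repeat any size or growth measurements made with this strain.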